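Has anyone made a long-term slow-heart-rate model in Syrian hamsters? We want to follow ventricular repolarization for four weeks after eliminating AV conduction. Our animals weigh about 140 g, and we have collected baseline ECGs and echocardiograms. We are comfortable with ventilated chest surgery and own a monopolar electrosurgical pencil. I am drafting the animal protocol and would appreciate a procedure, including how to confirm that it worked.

I would adapt the surface ablation used in rats. Inserting a needle seems natural for a buried node, but current makes it stick, and pulling it free can tear the heart and cause fatal bleeding. A blunt electrode can produce durable block from outside the tissue. Its width is crucial: in rats, 0.8 mm is workable, whereas 2 mm usually touches the aorta and kills.

These details come from males of roughly 200 g, and results are mixed even among rat labs. Check landmarks and clearance in hamster cadavers, then pilot tip size and power in a few animals.

1. Round and polish the end of a straight wire about 3 cm long, starting with 0.8 mm diameter. Attach it to the pencil with insulating tape.
2. With anesthesia, analgesia and ventilation established, open the right chest between ribs three and four.
3. Move the right auricle aside with a pointed cotton swab, since forceps and sutures can slip or draw blood.
4. Locate the fat pad between the auricle and aortic root. Place the tip lightly on the muscle between pad and aorta. Neither pierce the muscle nor touch the vessel.
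5. Use coagulation mode. The rat settings are 20 W for 5 seconds or 25 W for 3 seconds, and hamsters may need adjustments.
6. Look for a slow, regular escape rhythm with independent P waves. If there is no block after one minute, give one more application.
7. Observe closely for two hours, when death or returning conduction is most likely.
8. Record five-minute ECGs after one, two and four weeks. Repeat echocardiography, expecting lower ejection fraction, and compare nodal fibrosis on trichrome sections with unpowered shams.

Score success as persistent block among all hamsters operated on. If they bleed, inspect tip width, finish and aortic clearance first. Short recordings can miss intermittent conduction, and durability past four weeks is unestablished.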